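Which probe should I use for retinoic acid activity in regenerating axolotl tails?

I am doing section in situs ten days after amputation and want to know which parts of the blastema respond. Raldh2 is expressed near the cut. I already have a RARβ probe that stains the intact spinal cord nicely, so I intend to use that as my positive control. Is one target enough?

You cannot know until you test it in the blastema. Spinal cord staining shows that your probe detects its transcript, but a target gene can respond well in one tissue and poorly next door.

The late chick tailbud illustrates this. RARβ is strong in the trunk yet weak in the bud, where signalling is active and Crabp2 reveals it. RARβ has a DR5 response element and Crabp2 has DR1/DR2 elements, which may explain the difference. That evidence is qualitative and does not tell you which gene will work in axolotl.

Make probes for both, and add Cyp26a to locate possible sinks. Treat matched regenerates with vehicle, RAR and RXR antagonists, or a synthesis inhibitor, working out tolerated doses for your animals. Develop the slides together and score the blastema itself, checking that it remains healthy. Keep whichever targets fade there under blockade. Added retinoic acid is a useful extra, but induction alone cannot show what drives normal expression.

If neither gene passes, report activity as unresolved and try other targets.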